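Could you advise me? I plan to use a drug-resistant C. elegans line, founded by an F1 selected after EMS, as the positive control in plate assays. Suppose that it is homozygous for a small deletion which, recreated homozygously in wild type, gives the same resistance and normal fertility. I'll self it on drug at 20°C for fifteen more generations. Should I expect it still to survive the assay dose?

Prolonged breeding from a selected individual does make me pause, since whatever reduces reproduction tends to get displaced. Hamster cell cultures chosen for lacking a surface sugar, for instance, can fill with sugar-making cells of unknown origin and stop working as controls.

With F1 worms, the founder may have needed two recessive mutations, each heterozygous. Once the stronger is homozygous, a partner in an essential gene is probably bred out. That misleads anyone using the late line to explain the founder.

Your line may well have lost such a partner. But you need only resistance, and the recreated deletion supplies all of it unaided. Being homozygous, it cannot segregate away. Expect the line to survive, and maintain and use it as planned.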